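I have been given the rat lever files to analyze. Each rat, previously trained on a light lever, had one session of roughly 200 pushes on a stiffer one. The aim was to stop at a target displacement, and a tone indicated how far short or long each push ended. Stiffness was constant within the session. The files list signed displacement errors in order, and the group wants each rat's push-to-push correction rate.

A series like this comes from two processes. A rat first discovers how much force the stiffer lever needs, probably falling short many times running, and afterward responds to its own scatter. Only the second process answers our question. If I fit everything, the run of undershoots will drag the rate down, most of all in rats that started furthest off.

I therefore need a separate boundary for every rat. I will take its closing ten pushes, fit an intercept-only robust regression, and note the 95% interval width, 2·t(0.975, n−1) times the standard error for n pushes. Then I will prepend pushes singly until all are included. Settled pushes tend to tighten the interval and learning pushes loosen it, so the tightest marks my window.

There I will robustly fit error change against current error, with an intercept, and record minus the slope. I will read it against shuffled errors, which give about one.

The window rule rests mostly on simulations, so I will check that the selected errors lie level around zero and that a later start gives a similar rate.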